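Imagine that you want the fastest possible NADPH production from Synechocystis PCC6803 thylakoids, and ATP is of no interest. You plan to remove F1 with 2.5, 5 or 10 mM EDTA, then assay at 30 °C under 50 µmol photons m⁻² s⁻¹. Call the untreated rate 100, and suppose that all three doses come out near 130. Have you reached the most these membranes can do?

You are only about halfway there. A flat dose response tells you that more EDTA won't help, but it leaves room for a different limit. Here that limit is light capture. Isolation removes some of the phycobilisome antennae, and by the end of a 10 mM treatment almost none remain.

So give them back. Take your washed 10 mM sample and, for every 5 µg of chlorophyll in a milliliter, supply purified phycobilisomes carrying 18 µg of phycocyanin and 9 µg of allophycocyanin. Allow 20 minutes in the dark at room temperature, spin, and assay the resuspended pellet.

Expect the rate to double, more or less. Give your unstripped control antennae too, because it also benefits. The stripped sample will run about twice as fast as that control, and close to what the control reaches with 5 µM of the uncoupler FCCP.

Why was the curve flat? Perhaps extra antenna loss offsets extra uncoupling, though that explanation is unproven. The remedy works regardless, so strip at 10 mM, restore the phycobilisomes, and then read your rate.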